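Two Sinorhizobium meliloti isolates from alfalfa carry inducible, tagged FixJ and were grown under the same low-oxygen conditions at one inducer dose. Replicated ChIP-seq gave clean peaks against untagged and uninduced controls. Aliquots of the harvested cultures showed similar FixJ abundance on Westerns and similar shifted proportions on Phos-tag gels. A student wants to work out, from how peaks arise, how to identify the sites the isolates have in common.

Enrichment reflects occupancy, which depends on the DNA and on both regulator forms. With abundance T and phosphorylated fraction f, their amounts are fT and (1 − f)T.

When f differs, matching T can hide sites in either isolate, warranting two induction doses. Here the gels show that both quantities match, so both amounts match and one dose suffices.

Therefore, apply identical thresholds, intersect the lists, and compare enrichment at each promoter and non-promoter site. Results across labs are mixed, so check unmatched peaks at a relaxed cutoff before seeking DNA differences.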